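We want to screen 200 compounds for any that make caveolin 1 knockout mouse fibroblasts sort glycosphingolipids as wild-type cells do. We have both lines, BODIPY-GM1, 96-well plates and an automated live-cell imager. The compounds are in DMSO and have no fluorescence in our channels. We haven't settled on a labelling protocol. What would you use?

Best answer. Glowing compounds often spoil imaging screens, but you have already excluded those.

Think instead about whether the fault you hope to correct will be on display during the assay. Some components matter only when traffic is heavy, and treatments aimed at them look ineffective in idle cells. Pain researchers face this with a peptide that frees a sodium channel from its anchoring protein. It lowers conductance in sensitized neurons and seems inactive at rest, probably because sensitization brings extra channels to the surface.

For you, the idle cell is one given a cold pulse and a few warm minutes. Caveolae are slow, and most early uptake probably goes by other routes. Your two lines could look the same, leaving nothing to correct, and useful compounds would be missed.

These knockouts can missort after hours of lipid excess despite appearing normal at 15 minutes, so build the screen around loading. Apply 5 µM albumin-complexed probe for 3 hours at 37 °C without removing it. Wash, chase for 1 hour, and add 20 nM LysoTracker Deep Red late in the chase. Score BODIPY intensity within lysosomes divided by whole-cell intensity.

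This hasn't held uniformly across labs, so run a DMSO-only pilot plate with both genotypes. Include 15-minute wells, which should match, and commit your compounds only if the loaded wells separate clearly.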